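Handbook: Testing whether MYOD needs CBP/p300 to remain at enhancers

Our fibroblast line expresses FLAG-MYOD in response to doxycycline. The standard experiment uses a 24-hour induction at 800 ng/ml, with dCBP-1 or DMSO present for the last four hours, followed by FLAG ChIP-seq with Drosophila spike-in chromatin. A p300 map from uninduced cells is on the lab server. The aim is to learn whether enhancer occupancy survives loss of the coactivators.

1. Find the doxycycline dose for each arm that gives equal nuclear FLAG-MYOD. Hold DMSO cells at 800 ng/ml, test degrader cells across 200 to 800 ng/ml, and compare quantitative immunoblots on the full ChIP schedule. Brief CBP/p300 loss can raise transgene output, and surplus MYOD could conceal weakened binding. This rise is documented in only one line, so let your blot decide whether doses need changing.

2. Run ChIP at the chosen doses. Correcting afterwards is unsafe, because fly chromatin cannot register MYOD abundance and occupancy need not scale linearly with protein.

3. Blot part of the same harvest for FLAG, CBP and p300. This establishes that the sequenced cells were both matched and depleted.

4. Score signal separately at sites with high and low p300 before induction. Counting peaks can mislead, since a displaced factor may scatter to many weak sites.

5. Corroborate with the catalytic inhibitor A-485, rechecking abundance because inhibition can also shift expression.

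6. Call CBP/p300 largely dispensable only if occupancy holds at matched protein, and restrict that claim to the four hours tested.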